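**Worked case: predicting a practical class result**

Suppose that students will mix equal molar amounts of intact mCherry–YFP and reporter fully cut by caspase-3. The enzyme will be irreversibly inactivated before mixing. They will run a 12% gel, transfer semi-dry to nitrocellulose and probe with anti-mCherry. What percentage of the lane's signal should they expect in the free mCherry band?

Continued digestion cannot shift the mixture, because the enzyme is dead. The tempting answer of 50%, however, treats a share of signal as a share of molecules. That holds only when each kind of molecule registers equally, and sharp bands do not establish it. If the fragment here registers weakly, students will wrongly decide that the digest was incomplete.

Expect possibly far less than 50%. Anti-mCherry blots can put cleavage five to nine times lower than blots for the YFP half, although the evidence is narrow and the suggested cause, poor transfer, is untested. A fragment giving one tenth of the fusion's signal would supply just 9% here.

The exact value must be measured. Run equal amounts of the two unmixed stocks on the same membrane, and divide the free mCherry signal by the intact signal to obtain k. For the mixture, calculate P/(P + kU), where P is product signal and U is uncleaved signal. This corrected fraction should come out near one half.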